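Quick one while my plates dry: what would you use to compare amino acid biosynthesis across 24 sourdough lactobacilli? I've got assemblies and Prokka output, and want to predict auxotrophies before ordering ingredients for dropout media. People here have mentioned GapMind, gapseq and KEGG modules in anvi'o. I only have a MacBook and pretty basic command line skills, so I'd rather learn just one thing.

Use GapMind. It runs in your browser, is built for amino acid biosynthesis, and knows alternative enzymes that KEGG modules can miss. I'd only take on gapseq if you later want growth simulations, or anvi'o for pangenomics.

Upload each Prokka .faa file and record the results in a spreadsheet of strains against amino acids. Score pathways with all steps at high confidence as probably made, those with several missing steps as probably required, and the rest as uncertain. For single gaps, check for a contig break or frameshift before trusting the call. Even complete pathways can be inactive through point mutations, which is well known in lactobacilli.

I'd order all 20 amino acids anyway, since you need them for the complete control medium, and use the predictions to prioritize dropouts. Start from a published defined medium for your species and confirm that every strain grows in it first. Sourdough isolates, especially Fructilactobacillus sanfranciscensis, often want maltose, plus fructose as an electron acceptor.

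When you test, wash the inoculum twice and passage once more in the same dropout medium, because carryover from MRS can hide a requirement. Include double dropouts of glutamate with glutamine and aspartate with asparagine, as one can cover for the other.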